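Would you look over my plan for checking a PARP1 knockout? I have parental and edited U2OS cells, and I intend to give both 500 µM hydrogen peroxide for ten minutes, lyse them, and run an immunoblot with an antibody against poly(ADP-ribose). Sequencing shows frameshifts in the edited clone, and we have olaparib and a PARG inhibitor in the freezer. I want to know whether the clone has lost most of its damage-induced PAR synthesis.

A rushed blot could show an empty knockout lane simply because PAR was degraded during harvest, so you need a strong parental signal from samples handled identically.

Your peroxide dose is appropriate. Hundreds of micromolar cause trouble when PAR is read through a WWE split-luciferase sensor, whose light can be suppressed above about 50 µM. That assay calls for low doses and a nonbinding mutant control. You are detecting the polymer with an antibody, so that ceiling does not apply, and dropping to sensor doses could leave too little PAR to see. Go ahead as planned.

1. Grow both lines to similar subconfluent densities in equal volumes of the same medium.
2. For each, prepare vehicle, peroxide, and peroxide plus olaparib conditions. Add 1 µM olaparib an hour beforehand and keep it present.
3. Treat with freshly diluted 500 µM peroxide for ten minutes, staggering the dishes to keep exposures equal.
4. Rinse with ice-cold PBS and lyse immediately in buffer containing protease inhibitors, olaparib and your PARG inhibitor. These limit both synthesis and loss of PAR in the lysate.
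5. Load equal protein, transfer, and probe for PAR and a loading control. Probe a parallel blot for PARP1.
6. Using an unsaturated exposure, measure the whole PAR smear, subtract background and divide by the loading control. Subtract each line's vehicle value from its peroxide value to obtain induced PAR.
7. Divide induced PAR in the clone by induced PAR in the parent, and repeat with independent cultures.

A parental smear that olaparib prevents, together with absent PARP1 and much less induced PAR in the clone, supports a functional knockout. A faint remainder can come from PARP2. If the parental lane is also blank, check the peroxide, harvest and antibody before interpreting the clone.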